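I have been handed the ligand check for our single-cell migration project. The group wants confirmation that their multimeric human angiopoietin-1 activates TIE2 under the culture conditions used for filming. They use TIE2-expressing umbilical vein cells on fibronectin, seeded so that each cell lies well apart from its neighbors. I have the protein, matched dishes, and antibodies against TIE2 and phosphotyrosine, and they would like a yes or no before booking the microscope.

The usual first move is to pull down TIE2 and blot for phosphotyrosine, so I should ask whether anything here argues against it.

That approach can miss a weak, poorly oligomerized angiopoietin in a confluent monolayer. Activation may be confined to a small amount of receptor where cells meet, and it gets lost among the rest of the TIE2 in the extract. For that job I would stain the monolayer and measure the phospho-to-total TIE2 ratio inside junctions.

These cells do not touch, so they have no junctional pool to overlook. TIE2 may go to matrix contacts instead, and growing a monolayer would change the very conditions I was asked to test. Multimeric angiopoietin-1 is also a strong agonist, which a blot is adequate to confirm. I will go ahead with the blot.

1. I will keep the filming density and pool enough dishes to recover a clear receptor band.
2. I will treat matched cultures with vehicle or the project's working dose, using the same medium and incubation time.
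3. I will lyse on ice with phosphatase and protease inhibitors, then immunoprecipitate TIE2 from equal amounts of protein.
4. I will probe for phosphotyrosine and total TIE2, keeping both exposures below saturation.
5. After subtracting background, I will divide the phosphotyrosine signal by total receptor and compare the result with vehicle.
6. I will do this in three independent experiments, noting the lot, dose and seeding density.

A clear, repeatable increase will be enough for me to tell the group yes. If I see none, I will check receptor recovery and try a known good lot before drawing a conclusion.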